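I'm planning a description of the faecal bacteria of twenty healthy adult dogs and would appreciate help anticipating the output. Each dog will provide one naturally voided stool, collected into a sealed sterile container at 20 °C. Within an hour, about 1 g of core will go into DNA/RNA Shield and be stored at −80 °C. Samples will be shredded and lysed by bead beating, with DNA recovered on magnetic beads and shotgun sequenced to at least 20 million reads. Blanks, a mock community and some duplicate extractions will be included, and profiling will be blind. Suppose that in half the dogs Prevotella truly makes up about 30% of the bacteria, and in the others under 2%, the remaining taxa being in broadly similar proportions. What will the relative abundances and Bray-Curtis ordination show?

I start with the fact that relative abundances must sum to 100%. If Prevotella occupies 30% in one group and about 1% in the other, everything else shares 70% or 99%. A taxon at 20% in the low-Prevotella dogs would therefore appear at about 14% in the high-Prevotella dogs, without necessarily being any less numerous per gram. I would need to avoid reading those parallel decreases as suppression.

Could the measurement hide the contrast? Prevotella is Gram-negative and lyses readily, so incomplete lysis of tougher organisms could inflate its share somewhat, while genome size and database coverage could move it either way. Erasing a difference of at least fifteenfold would take an extreme, dog-specific bias. With prompt stabilisation, bead beating and a mock community, that is unlikely. I would just check the naming, since newer databases place Prevotella copri and its relatives in Segatella.

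For the ordination, Bray-Curtis dissimilarity on proportions is half the sum of the absolute differences. Prevotella differs by about 0.29 and the other taxa together by another 0.29, giving about 0.29 between otherwise identical dogs. Individual variation will add distance both within and between groups, but with the remaining taxa broadly similar, Prevotella should be the largest consistent source of variation.

I expect the profiles to show ten dogs with Prevotella at roughly 30% and ten with it at around 2% or less, with the other taxa scaled to about 0.7 times their share in the high-Prevotella group. The ordination should show two groups separated mainly along the first axis, which will track Prevotella abundance, with duplicate extractions lying close together. Removing Prevotella and renormalising should make that separation largely disappear.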